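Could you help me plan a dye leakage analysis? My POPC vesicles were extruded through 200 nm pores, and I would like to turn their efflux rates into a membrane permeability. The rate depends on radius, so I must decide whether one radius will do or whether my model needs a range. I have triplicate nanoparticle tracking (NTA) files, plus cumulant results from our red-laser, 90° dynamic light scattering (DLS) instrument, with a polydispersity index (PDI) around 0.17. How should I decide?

For extruded vesicles like yours, the number-weighted NTA width usually matches PDI better than it does after conversion to intensity weighting. Thin-shell conversion typically leaves relative variance around 40% below PDI and hardly reconciles the means. Your sample could then seem to meet the customary 0.1 uniformity cutoff, wrongly encouraging a single radius.

First, fit the tracks by iterative maximum likelihood. Start with equally filled bins and continue until chi-squared for the mean squared displacement histogram changes by less than 1%.

Next, divide each bin count by the total to get pᵢ, and apply no further weights. With diameters dᵢ, calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m² for each replicate. Expect m to equal the DLS diameter or sit up to a fifth below it, and RV to lie within roughly 0.05 of PDI. If they are far outside that, check bead standards and look for aggregates.

If RV confirms the breadth your PDI suggests, model a range of radii. Agreement does not prove the width, so also test how much varying it changes your permeability.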